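Coral algae fixed alive in formalin reportedly stay golden-brown in trypan blue, while those already dead turn blue. All are dead by the time of staining, and why the difference persists is unknown. The property that an assay reads can evidently outlast the specimen's other properties.

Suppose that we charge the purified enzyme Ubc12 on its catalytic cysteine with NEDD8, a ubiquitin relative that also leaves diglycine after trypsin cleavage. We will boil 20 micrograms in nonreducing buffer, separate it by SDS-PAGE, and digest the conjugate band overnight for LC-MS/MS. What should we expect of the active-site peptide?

Again a destructive preparation comes before a readout that requires only one small feature to persist. Heating and digestion stand where formalin stood, and diglycine where dye exclusion did. Expecting only bare peptide could mean never searching for the modified form.

The analogy supplies no chemistry, but abundant ubiquitin thioesters and serine esters on an E2 can survive these steps sufficiently for identification. Suspect the same for NEDD8, and check by searching cysteine for +114.0429 Da. Process a ubiquitin-charged E2, its active-site serine mutant and uncharged controls in parallel, all without DTT or iodoacetamide. Losses to heat and mild alkali may be large, so switch to room-temperature SDS if conjugate is limited, and consider three hours of digestion with Arg-C Ultra and Lys-C at pH 5 if only the standards succeed.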